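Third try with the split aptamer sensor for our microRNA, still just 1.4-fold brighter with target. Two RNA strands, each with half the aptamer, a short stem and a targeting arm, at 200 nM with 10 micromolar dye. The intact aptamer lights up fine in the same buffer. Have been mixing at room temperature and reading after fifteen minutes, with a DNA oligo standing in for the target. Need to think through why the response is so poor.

My best bet is that the halves aren't assembling into a folded aptamer on the target, but 1.4-fold could also mean they already assemble without it. One plate should tell me which. I'll read dye alone, both halves with and without target, and intact aptamer at 200 nM, then subtract the dye blank.

1. If both sensor wells are dim, the strands may be misfolded or slow to assemble. I'll heat them with target to 70°C for three minutes without magnesium, add it back during slow cooling, and read over two hours beside an unheated mix.
2. The DNA stand-in may be a poor mimic, since hybrids with short RNA arms are often weaker than RNA duplexes and differ in shape. I'll order the real RNA and compare both at 50 to 1,000 nM. The peak should be near 200 nM, because excess target can put the halves on separate molecules.
3. If the no-target well is already a sizeable fraction of the intact signal, the halves are pairing unaided. I'll try 50 nM strands and less magnesium, then trim the stem by one or two base pairs. If dye alone accounts for most of that background, I'll drop it to 1 or 2 µM instead.
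4. If annealing with RNA still gives little light, the junction may be distorting the dye pocket. A native gel with magnesium and the assay's salts will separate this from failed binding. A three-strand complex that stays dark calls for zero, one or two unpaired nucleotides between each arm and stem, or a slightly stronger stem. No complex means checking the arms for competing structure.

I'll run the controls, annealing and dye dilution first, since they need nothing new. Ordering the three junction versions of each half along with the RNA target would give me nine pairings to screen. If none reaches about fivefold, I'll move the split point or switch to a single-strand sensor in which target binding releases a blocked aptamer.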